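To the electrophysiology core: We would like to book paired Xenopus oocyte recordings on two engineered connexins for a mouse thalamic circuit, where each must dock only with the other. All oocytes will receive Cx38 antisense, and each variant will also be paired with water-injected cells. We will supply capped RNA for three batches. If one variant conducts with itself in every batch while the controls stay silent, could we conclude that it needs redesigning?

Thank you for the request. Most people would first suspect the oocyte's own connexin, but antisense treatment and silent water-injected pairings would answer that.

Our hesitation is that the conclusion concerns a different organism from the measurement. What a protein does can vary with the cell that makes it, and repeating an experiment in the same host cannot reveal that dependence.

Three positive batches would establish self-coupling in oocytes. Reading them as self-coupling in thalamus could make you abandon a sound design, because an engineered connexin can be clearly positive in oocytes and show no detectable self-coupling in mammalian cells or animals. This is documented for just one variant. Interactions with host proteins are a possible explanation, but the cause is unknown.

We would treat your result as grounds for mammalian recordings, and let those determine whether to redesign. After a HEK293FT docking screen, send us both constructs for dual patch clamp in Cx43/Cx45 knockout cells. We would start with about ten pairs per condition, hold at −45 mV, step one cell from −160 to +70 mV, and compare current at the largest voltage difference with untransfected pairs. Go forward if the partners couple and both self-pairings sit at background, with uncertainty narrow enough to exclude a leak that matters to your circuit. Redesign if the unwanted current is still there.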